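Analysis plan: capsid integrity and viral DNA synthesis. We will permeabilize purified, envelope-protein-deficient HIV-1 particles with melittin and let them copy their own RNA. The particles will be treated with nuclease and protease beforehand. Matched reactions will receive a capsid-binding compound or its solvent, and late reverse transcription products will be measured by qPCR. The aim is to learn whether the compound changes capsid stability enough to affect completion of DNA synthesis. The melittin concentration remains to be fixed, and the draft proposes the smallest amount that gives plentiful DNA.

The working dose will be selected by its dependence on inositol hexakisphosphate (IP6), which stabilizes the capsid. Plentiful DNA is an insufficient criterion. Below about 2.5 µg/mL melittin, late products can form without added IP6, possibly through protection by leftover membrane or retention of packaged IP6. A productive reaction can therefore understate the very requirement we intend to use as a measure of stability.

1. Particles will be adjusted to 50 nM capsid protein. At this input, 10 µg/mL melittin supports efficient synthesis that is impaired when IP6 is omitted.

2. The reaction will contain 50 mM Tris (pH 7.5 at 37°C), 100 mM NaCl, 1.65 mM MgCl2 and 1 mg/mL bovine serum albumin. Ribonucleotides will be 1.124 mM ATP, 323 µM GTP, 173 µM UTP and 25 µM CTP. Deoxynucleotides will be 5.2 µM dATP, 4.6 µM dGTP, 6 µM dCTP and 8 µM dTTP.

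3. Before the compound is introduced, melittin will be tested at 1, 2.5 and 10 µg/mL, each with and without 40 µM IP6. One control will lack melittin. Another will lack dNTPs to reveal background DNA, including plasmid carryover.

4. After 16 hours at 37°C, late products will be quantified. For each dose we will report the supplemented yield and the ratio of late DNA without IP6 to late DNA with IP6, alongside the background. A ratio near one indicates little dependence.

5. A dose will qualify if omitting IP6 clearly lowers late DNA while the supplemented yield remains strong. A low dose that meets both conditions may be retained. Where dependence is weak, 10 µg/mL will be the first alternative.

6. A change in particle input, strain, purification or melittin lot will prompt a reaction without IP6, and a new titration before any large experiment.

The compound comparison will proceed only at a qualifying dose.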